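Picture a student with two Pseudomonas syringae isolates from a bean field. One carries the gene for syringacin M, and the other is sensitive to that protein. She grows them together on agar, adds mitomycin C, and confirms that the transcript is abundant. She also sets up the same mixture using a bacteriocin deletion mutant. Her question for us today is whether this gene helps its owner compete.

Her plates will probably say no, and she should hesitate to believe them. A transcript tells you nothing about whether protein gets out. This bacteriocin has no known dedicated lysis gene, so it probably sits inside the cells that made it.

What frees it is drying, most likely because producers die. So have her grow each 1:1 mixture on filter discs for 16 hours at 28°C, using King's B with a soft overlay containing 1 mM calcium chloride. Now comes the part to remember. She dries those established mixtures for four hours at room temperature and about 33% humidity, then puts them, unrinsed, on fresh overlay plates. The survivors regrow until hour 48, when she counts selectively.

She divides the sensitive count beside the mutant by that beside the producer and takes log10. Expect roughly zero for undried controls and a positive number after drying and regrowth. Why keep the mutant? Drying kills bacteria all by itself. And since the evidence rests on one strain pair, those controls are how she checks her own.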